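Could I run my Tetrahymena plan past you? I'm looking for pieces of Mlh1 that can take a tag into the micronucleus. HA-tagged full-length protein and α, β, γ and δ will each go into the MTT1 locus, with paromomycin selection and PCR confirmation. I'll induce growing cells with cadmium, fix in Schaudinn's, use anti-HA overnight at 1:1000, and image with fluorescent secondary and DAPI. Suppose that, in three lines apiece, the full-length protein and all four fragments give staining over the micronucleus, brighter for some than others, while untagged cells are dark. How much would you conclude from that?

Let me start with whether I'd believe the staining. Untagged cells are dark, so the antibodies aren't simply sticking to dense micronuclear chromatin. DAPI tells you which structure you're looking at, and agreement among three lines per construct makes an odd transformant an unlikely explanation.

My next thought is expression, since fragments can be less stable than the whole protein and accumulate to much lower levels, even from the same promoter. That would matter if one gave no signal, because you couldn't tell failed import from too little protein. But all four give micronuclear staining, so each was evidently made in sufficient quantity to see, and low expression can't manufacture a positive. It only bears on the brightness, which reflects abundance, retention and epitope access as well as import. I wouldn't rank the pieces on that, and you don't need a ranking to answer your question.

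Then what does it say about the protein? Mlh1 is a precursor that is cut into these pieces, so one possibility was that a single region carries the whole thing in before cleavage. If the other regions depended entirely on being attached to that one, they would fail when expressed separately, and in your scenario none does. Since α comprises δ and γ, its result fits with theirs without implying an additional targeting region. The experiment tells you where each piece ends up, and whether it gets there through its own import signal, with a partner, or by diffusion and chromatin binding is a separate question for later mapping.

So I'd conclude that full-length Mlh1 and each of α, β, γ and δ are sufficient to bring an HA tag to the micronucleus in induced, growing cells. That ability isn't confined to one part of the precursor, and all four pieces qualify as what you were looking for.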